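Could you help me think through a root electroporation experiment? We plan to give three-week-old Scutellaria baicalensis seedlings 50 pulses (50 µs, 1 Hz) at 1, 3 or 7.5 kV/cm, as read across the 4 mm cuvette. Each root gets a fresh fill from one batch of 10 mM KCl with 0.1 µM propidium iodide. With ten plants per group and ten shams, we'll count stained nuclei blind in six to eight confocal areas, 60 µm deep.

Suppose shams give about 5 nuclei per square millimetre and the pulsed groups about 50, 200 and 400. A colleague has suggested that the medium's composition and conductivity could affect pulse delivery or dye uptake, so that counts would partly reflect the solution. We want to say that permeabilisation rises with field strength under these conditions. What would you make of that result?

Your colleague's concern depends on whether the solution differs between groups. Conductivity can affect both delivery and dye uptake, but every root gets a fresh fill from one batch, so ions leaked by one plant cannot carry over to the next. Reading the voltage across the cuvette also accounts for any sag under load. The medium may set the absolute counts, but its starting composition cannot produce a rise from 5 to 50 to 200 to 400.

What doesn't cancel is heating, which scales with the square of the field. Taking 10 mM KCl as about 0.14 S/m, your 2.5 ms of total pulse time gives rough rises of 1, 8 and 47 °C before heat loss. The electrodes will draw off a good share over 50 seconds, but the highest setting could still warm the root by a few tens of degrees, enough to injure membranes. From room temperature, the two lower settings stay well short of that, and their modest warming cannot plausibly explain tenfold and fortyfold increases over sham. The trend is therefore established before heat becomes important.

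Propidium also enters both transiently porated and dead cells. That would matter if you claimed reversible electroporation, but both are permeabilised, so it doesn't undermine your wording.

I would accept that permeabilisation rises with field strength in this medium, with this pulse train, in the outer 60 µm of the root. You don't need a conductivity series to say so. Do report that the 7.5 kV/cm count may include thermal and irreversible injury, and measure the temperature of a spare fill immediately after that train. If it reaches about 40 °C or more, space the pulses further apart before attributing the last step, from 200 to 400, to the field alone.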